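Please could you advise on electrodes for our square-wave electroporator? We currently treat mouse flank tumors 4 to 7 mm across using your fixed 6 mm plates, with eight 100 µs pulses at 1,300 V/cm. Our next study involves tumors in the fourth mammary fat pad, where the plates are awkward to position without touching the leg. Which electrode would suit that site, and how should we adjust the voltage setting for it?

For the fourth fat pad, I would use tweezer electrodes with flat pads about 7 mm across and insulated arms. They let you lift the tumor away from the leg and abdominal wall, and their field is close enough to that of your plates for the protocol to carry over.

Keep eight 100 µs pulses at 1,300 V/cm and your current frequency, but set the voltage for each tumor at 130 V per millimeter of gap. That gives 520 V at 4 mm, 650 V at 5 mm, 780 V at 6 mm and 910 V at 7 mm. Measure between the inner faces with the tumor held, skin included. Check the electrode's voltage rating before ordering, because some tweezers are rated well below this range. In that case, choose small adjustable caliper plates rated for at least 1,000 V.

With the anesthetized mouse on its back, clip the fur, tape the hind leg clear and raise the tumor in a skin fold. Keep the faces parallel and apply a thin film of conductive gel to each, since gel bridging the gap diverts current and can cause arcing. Some leg twitching is normal even without contact. A gap and voltage chart taped to the generator saves mistakes.

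If a tumor is too tethered to lift, use a two-row needle array bracketing it, inserted parallel to the body wall. Calculate voltage from the row spacing, starting around 1,000 V/cm, or 600 V for 6 mm, because needles bypass the skin. The tradeoffs are puncture injury and a less uniform field.

Pilot the setup in three or four mice, checking delivery, skin condition and gait over 48 hours. If you see burns or limping, check contact and placement first, then lower the field by 10 to 20%. Keep the inguinal lymph node outside the electrodes where possible, particularly if you have immune endpoints.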